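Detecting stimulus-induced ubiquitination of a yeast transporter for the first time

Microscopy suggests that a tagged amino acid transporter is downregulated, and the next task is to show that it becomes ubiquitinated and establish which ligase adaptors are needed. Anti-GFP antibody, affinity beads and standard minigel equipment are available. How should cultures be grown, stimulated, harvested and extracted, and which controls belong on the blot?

Immunoprecipitate the transporter from denatured extracts made within minutes of stimulation, then blot for ubiquitin and GFP. You'll need an anti-ubiquitin antibody such as P4D1, and N-ethylmaleimide (NEM) to inhibit deubiquitinases.

Grow cells to an OD600 of about 0.5 in the medium used for microscopy, and apply the same stimulus. Sample at 0, 5, 15 and 30 minutes, since ubiquitination precedes visible internalisation. Take 2 OD units for total extracts and 20 to 50 for pulldowns. Add TCA to 10% directly to each sample, because spinning live cells can itself trigger ubiquitination. Chill for 15 minutes, pellet, wash with cold acetone and dry briefly.

Bead-beat in 200 µl of 50 mM Tris pH 7.5, 6 M urea, 1% SDS, 1 mM EDTA, protease inhibitors and 20 mM fresh NEM. Warm at 37°C for 15 minutes, and never boil, as transporters aggregate. Run total extracts on a 7.5% gel first, using wet transfer. A few new bands just above the fusion often reveal the best time point.

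For the pulldown, dilute at least tenfold in buffered saline with 1% Triton X-100 and NEM, clear, and bind to anti-GFP beads for two hours at 4°C. Wash four times and elute in sample buffer at 37°C. Run duplicate blots and normalise ubiquitin to recovered transporter.

Include untagged cells, mock stimulation and an Rsp5-deficient strain such as npi1. Then compare wild type with adaptor deletions at zero and the peak time, starting with art1, art2 and the bul1 bul2 double. Adaptors overlap, so combine deletions if effects are partial, and confirm hits by complementation. Check that each mutant has the transporter at the surface beforehand.

If the signal is faint, use an end3 mutant to trap conjugates at the plasma membrane, or express His-tagged ubiquitin for a denaturing nickel pulldown. Phosphatase treatment will tell you whether an ambiguous shift is phosphorylation.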